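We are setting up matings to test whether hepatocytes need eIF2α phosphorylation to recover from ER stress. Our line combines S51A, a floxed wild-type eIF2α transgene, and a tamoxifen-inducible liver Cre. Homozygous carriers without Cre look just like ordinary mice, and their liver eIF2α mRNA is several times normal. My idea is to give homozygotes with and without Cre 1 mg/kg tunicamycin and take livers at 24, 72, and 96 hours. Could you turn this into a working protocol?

Build the experiment around Cre-negative heterozygous transgene carriers as controls, and treat your rescued homozygotes as possible partial loss-of-function animals. A large excess of mRNA can produce only a small excess of protein, which must compete with the S51A protein. That may support normal life yet fail lethally at a dose heterozygotes usually survive. Your proposed comparison could therefore understate the pathway's role and leave no homozygotes for the late collections.

1. Breed four littermate groups: homozygous and heterozygous transgene carriers, each with and without Cre. Give them all the same tamoxifen treatment.

2. Quantify total liver eIF2α protein relative to animals without the transgene. Call that ratio R, and estimate the wild-type share in homozygotes as (R − 1)/R. An R of 1.25 would give 20%, well under a heterozygote's nominal 50%. Never substitute the mRNA ratio. The calculation assumes that mutant protein abundance is unchanged, so also compare stress-induced eIF2α phosphorylation and CHOP induction.

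3. Pilot 1 mg/kg in all four groups, with frequent monitoring and predefined humane endpoints. Follow serum ALT and AST, TUNEL staining, and cleaved caspase-3. Plan observation through 96 hours, since incomplete rescue can delay injury and look reassuring early on.

4. Fix collection before the most vulnerable group deteriorates. At this dose, start with 24 hours or earlier. To study recovery at 72 and 96 hours, expect to need a lower dose, and pilot that too.

5. Admit rescued homozygotes as controls only if they match heterozygotes in signaling, injury, and survival under the final challenge. Otherwise, report them as their own group.

The evidence for this failure is narrow. Too little wild-type protein is the likely cause, but that is unproven, and nobody has established a protective level. Your transgene may rescue fully, which the pilot will show, and these mice may still be suitable controls for unstressed work.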